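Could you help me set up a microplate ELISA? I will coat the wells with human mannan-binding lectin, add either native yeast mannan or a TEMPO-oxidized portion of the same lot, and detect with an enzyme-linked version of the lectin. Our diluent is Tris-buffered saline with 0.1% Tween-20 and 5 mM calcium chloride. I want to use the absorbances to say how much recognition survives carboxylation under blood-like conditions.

A quick ratio from one diluent would present a possibly buffer-dependent loss as a fixed property of the polymer. In bead sandwiches with this lectin, oxidized mannan gives less signal, and raising calcium chloride from 5 mM to 30 or 100 mM lifts it partway while native signal stays unchanged. Check whether your plates behave likewise.

Run both polymers at those three levels and at physiological calcium, since 5 mM already exceeds plasma. Hold each level through capture, washing and detection, with its own blanks. Dilute from 100 to 0.78 ng/mL, going lower if absorbance stays at its ceiling, because saturation could hide a change.

If the gap moves, add 75 mM extra sodium chloride to the 5 mM buffer, matching the ionic strength of the 30 mM buffer. Equal recovery points to a general salt effect. Report the whole series and call the difference buffer-dependent.

The cause is unsettled, so the smallest gap has no special claim to be correct. Base your answer on the physiological wells, and describe it as relative signal, not affinity.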